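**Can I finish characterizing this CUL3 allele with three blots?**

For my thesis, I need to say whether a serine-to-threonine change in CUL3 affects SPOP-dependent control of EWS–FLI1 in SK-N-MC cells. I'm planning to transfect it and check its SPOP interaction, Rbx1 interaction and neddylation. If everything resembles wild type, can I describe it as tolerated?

Not yet. E358Q is similarly conservative, looks normal on those blots, and fails to lower EWS–FLI1.

Above all, compare EWS–FLI1 levels over a matched, nonsaturating titration of your allele and wild type, with proteasomes uninhibited. Wild type must clearly beat empty vector. Also compare SPOP–EWS–FLI1 binding with substrate inputs equalized, giving that less weight. If a line carries your allele, its response to CUL3 or SPOP depletion adds supporting evidence.

Write "tolerated for this substrate under these conditions" only if your allele lowers EWS–FLI1 as well as wild type throughout.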